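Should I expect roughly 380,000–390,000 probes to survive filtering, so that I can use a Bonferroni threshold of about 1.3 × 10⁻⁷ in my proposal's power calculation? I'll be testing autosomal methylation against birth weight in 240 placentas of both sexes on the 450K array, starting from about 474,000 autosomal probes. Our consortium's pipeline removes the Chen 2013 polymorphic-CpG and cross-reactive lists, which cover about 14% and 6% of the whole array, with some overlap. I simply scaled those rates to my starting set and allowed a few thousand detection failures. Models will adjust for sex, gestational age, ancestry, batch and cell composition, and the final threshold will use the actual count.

Removing 14% and 6% of 474,000 with no overlap leaves about 379,000 probes. An overlap of one to two percent of the array raises that to roughly 384,000–389,000, and a few thousand detection failures bring it to the low or middle 380,000s. Dividing 0.05 by 385,000 gives 1.30 × 10⁻⁷, so the arithmetic holds.

The estimate could look right yet mislead if whole-array rates transferred poorly to autosomes. However, autosomal probes make up nearly 98% of the array, so even marked enrichment of listed probes on the sex chromosomes would shift your count by only a few thousand. Starting from the autosomal set also means you are not subtracting sex-chromosome probes twice, and Y-probe failures in female placentas are irrelevant. Because the pipeline removes fixed lists, your cohort's ancestry and allele frequencies will not change how many probes those lists exclude.

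A substantially different count could arise from poorer samples or more overlap than expected, but the threshold is very insensitive to either. With 350,000 survivors it would be 1.43 × 10⁻⁷, and with 410,000 it would be 1.22 × 10⁻⁷. Across that range, the two-sided critical z value moves only from about 5.26 to 5.29, changing the detectable effect in 240 placentas by around half a percent. Your assumptions about effect size and residual variance carry far more uncertainty than that. The covariates affect residual variance and degrees of freedom without adding tests, and correlation among probes makes Bonferroni conservative without invalidating it. Any remaining discrepancy disappears when you use the actual count in the final analysis.

Roughly 380,000–390,000 probes is a sound expectation, so go ahead with 1.3 × 10⁻⁷ in the power calculation.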